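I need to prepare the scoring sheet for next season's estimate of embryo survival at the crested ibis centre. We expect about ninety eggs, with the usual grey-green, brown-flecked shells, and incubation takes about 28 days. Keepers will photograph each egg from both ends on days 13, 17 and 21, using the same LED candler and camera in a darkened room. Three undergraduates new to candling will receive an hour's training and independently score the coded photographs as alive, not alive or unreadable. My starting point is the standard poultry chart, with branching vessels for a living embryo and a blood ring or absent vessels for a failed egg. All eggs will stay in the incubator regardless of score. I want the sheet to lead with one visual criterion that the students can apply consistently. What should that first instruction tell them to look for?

Novices can match a photograph to a simple picture after an hour's training, and independent, coded scoring will show me how often they disagree. The fixed candler, camera and darkroom should keep lighting reasonably steady. Since every egg stays in the incubator, a wrong score cannot cost a chick. It can still bias the survival estimate, especially if all three students make the same mistake.

Will a living ibis egg actually show branching vessels in these photographs? The poultry chart works best with pale shells early in incubation. A grey-green shell absorbs light, and brown flecks obscure fine lines. My first photograph also comes almost halfway through development, and by days 17 and 21 the embryo and its membranes should block much of the light. Some vessels may show near the air cell, but I have nothing establishing that they will do so reliably. If they do not, the students will see absent vessels and score healthy eggs as failed. They could agree perfectly while recording a decline in survival that really reflects growth.

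I need a feature large enough to show through that shell, and movement is unavailable in a still image. The air cell at the blunt end should remain bright. A well-grown embryo and its membranes make the contents beside it dark, with a crisp boundary, whereas infertile eggs and early failures tend to let light spread through the contents. That contrast should strengthen as vessels become harder to see. It will be less decisive on day 13, and a recently dead embryo may still look dark, so I am more confident about consistent scoring than about accuracy. I will check the scores against hatching and examination of unhatched eggs before reporting survival.

My first instruction will read: “In the blunt-end photograph, look for dark contents meeting the bright air cell along a sharp edge.” That pattern will score as alive, contents glowing throughout as not alive, and anything between as unreadable. Missing vessels alone will never count as death.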